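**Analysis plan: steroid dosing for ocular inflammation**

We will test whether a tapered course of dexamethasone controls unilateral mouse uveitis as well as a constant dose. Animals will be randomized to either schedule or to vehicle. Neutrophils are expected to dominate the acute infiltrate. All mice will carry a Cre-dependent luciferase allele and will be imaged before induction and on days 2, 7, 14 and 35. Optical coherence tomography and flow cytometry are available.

**Reporter line.** We will use LysM-Cre. S100A8-Cre would be the natural match for neutrophils, but it can fail to distinguish an inflamed eye from a healthy one in the living animal. Without contrast in the vehicle arm, no benefit of treatment could be detected. We accept broader myeloid labeling in exchange and will obtain neutrophil proportions by cytometry.

**Qualification.** The basis for this preference is narrow, so enrollment depends on a pilot in untreated mice with tomography-confirmed uveitis. The endpoint below must exceed both baseline and sham values and follow the cytometric time course. If it does not, we will image isolated globes stripped of periocular tissue. Contrast found only there will suggest masking and will not qualify the line.

**Eligibility.** Mice will be albino where available. Before randomization, we will exclude any whose baseline ocular flux falls more than two standard deviations from the mean for its genotype.

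**Acquisition.** One batch of luciferin will be aliquoted for the whole study and injected ten minutes before each session. Pupils will be dilated with phenylephrine, and ears and snouts will be shielded. Exposures will begin at three minutes and be adjusted to brightness. We will average three or four, anticipating roughly 15–20% variation among them.

**Endpoint.** We will measure flux over each eye and the fur atop the head, then compute for each mouse and visit:

D = (induced eye flux − uninduced eye flux) / fur flux.

Arms will be compared on D over time, with the mouse as the unit of analysis. Raw change from baseline will not be used, because tissue background is substantial and its drift could mimic relapse or response.

**Interpretation.** D is uncalibrated, so halving it does not imply half as many cells. It also includes periocular inflammation. Any apparent treatment effect will be checked against tomography and terminal cytometry.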